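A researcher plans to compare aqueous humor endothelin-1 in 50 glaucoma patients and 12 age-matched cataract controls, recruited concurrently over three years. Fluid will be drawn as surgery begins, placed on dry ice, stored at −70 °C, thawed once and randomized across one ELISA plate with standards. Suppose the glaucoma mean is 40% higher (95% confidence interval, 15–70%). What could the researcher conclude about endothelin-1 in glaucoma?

A sandwich ELISA captures endothelin-1 between two antibodies and converts the resulting signal to a concentration using standards. Running randomized samples on one plate removes between-plate variation and keeps well position from favouring either group. The measurement then reflects the peptide present at surgery, provided it has been preserved.

Three years of storage might raise a question about degradation or water loss. However, both are very slow in closed tubes at −70 °C, and these samples are frozen immediately and thawed only once. To create a 40% difference, storage would also have to affect the groups unequally, for example by removing nearly 30% of the peptide from controls while sparing the glaucoma samples. Concurrent recruitment gives both groups a similar spread of storage times, so any small change would be shared and would mainly add scatter.

The researcher can conclude that aqueous endothelin-1 is higher, on average, in these glaucoma patients than in cataract patients of similar age. The best estimate is a 40% elevation, and the data are compatible with increases of about 15% to 70%. That interval excludes no difference and already reflects the small control group. Because the comparison is observational, it does not establish whether the elevation contributes to glaucoma or follows from the disease or its treatment. It does support an association between glaucoma and raised endothelin-1 in the aqueous humor.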